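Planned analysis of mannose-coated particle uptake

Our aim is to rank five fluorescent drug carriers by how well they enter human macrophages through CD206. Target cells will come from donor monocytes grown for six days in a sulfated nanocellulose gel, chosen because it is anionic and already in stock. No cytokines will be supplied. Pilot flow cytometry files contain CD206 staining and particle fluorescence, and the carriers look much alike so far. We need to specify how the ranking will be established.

The sulfate surface stands out, because it induces CD206 little better than plain cellulose. With perhaps a quarter of cells positive, differences in targeting could be obscured. Phosphate should roughly triple that fraction at comparable stiffness and substitution.

Before ranking, we will regenerate cells in 0.5% phosphorylated nanofibrils, preserving the gel by adding only 10× PBS (one volume per 19) and then concentrated cells (one per 20). Because the evidence is thin, each donor's induction will be checked against M-CSF/IL-4. Carriers will then be ranked by the uptake that a competing ligand, such as mannan, blocks.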